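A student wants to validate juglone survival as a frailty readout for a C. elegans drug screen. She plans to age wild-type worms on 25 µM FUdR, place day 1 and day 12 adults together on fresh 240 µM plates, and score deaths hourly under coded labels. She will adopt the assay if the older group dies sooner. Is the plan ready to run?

Internal hatching, the familiar threat to young adults, is already prevented by the FUdR. Less obvious is that two observations are being asked to describe a whole trajectory. That works for a quantity moving in one direction, but when it climbs and then falls, the ends can rank either way.

Her two ages could straddle such a hump. She might then reject an assay that detects a substantial decline perfectly well.

Day 1 alone is an unsafe young baseline: juglone resistance can peak around day 3, with day 1 worms dying even sooner than day 12 worms. The cause is unsettled and findings vary between laboratories, so she needs her own pilot. She should test staggered cohorts at days 1, 3, 5, 8 and 12, using at least three biological replicates of twenty worms each. Parallel paraquat and heat assays should show whether any reversal is peculiar to juglone. She can then validate the readout by comparing old worms with whichever age survives best.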